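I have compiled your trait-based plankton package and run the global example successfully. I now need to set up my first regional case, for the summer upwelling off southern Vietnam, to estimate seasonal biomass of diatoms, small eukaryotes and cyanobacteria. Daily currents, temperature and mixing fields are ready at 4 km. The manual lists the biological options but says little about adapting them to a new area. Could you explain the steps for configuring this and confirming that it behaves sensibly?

Start from the global example's biology, changing only the domain, forcing and boundaries at first.

- Choose a small community: Prochlorococcus and Synechococcus types, two small eukaryotes, two diatoms, and three or four grazers covering all prey sizes. Include nitrogen, phosphorus and silicon, adding nitrogen fixers if Trichodesmium matters.
- Cover roughly 8 to 16°N and 105 to 115°E if your fields allow, to capture the offshore jet.
- Take initial and boundary nutrients from World Ocean Atlas, and plankton from your global run. Add surface light and Mekong nutrients.
- Check that a uniform passive tracer stays uniform, and that a closed water column conserves nitrogen. Start with a time step near five minutes.
- Spin up for two or three years, until the seasonal cycle repeats, then run several summers, since upwelling often weakens after El Niño.
- Before tuning, check whether all grazers share one low-prey refuge, which can overprotect cyanobacteria and leave diatoms scarce despite upwelling. If so, add a run where each feeds only on preference-weighted prey in excess of 0.012 V^0.27 mmol C/m³, with grazer volume V in µm³. The scaling is provisional, so also try a coefficient of 0.025 and let local composition data decide.

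Expect diatoms in the cool water near 11 to 12°N in July and August, small eukaryotes downstream, and cyanobacteria offshore, with a subsurface chlorophyll maximum. Compare with monthly satellite chlorophyll, distrusting the turbid plume, and check the groups against pigments or flow cytometry.

If the bloom is weak or misplaced, check temperature and nutricline depth first. If chlorophyll is right but composition is wrong, look at grazing. Save each group's carbon, growth and loss terms from the outset to avoid reruns.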